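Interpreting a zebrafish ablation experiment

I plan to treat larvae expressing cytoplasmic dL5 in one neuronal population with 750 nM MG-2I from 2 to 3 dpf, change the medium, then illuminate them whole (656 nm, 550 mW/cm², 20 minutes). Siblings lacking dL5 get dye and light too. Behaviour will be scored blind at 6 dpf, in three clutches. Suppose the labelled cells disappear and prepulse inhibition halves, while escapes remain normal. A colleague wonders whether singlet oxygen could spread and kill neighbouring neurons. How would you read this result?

Your colleague's question comes down to how far singlet oxygen travels. It survives at most about three to four microseconds in water, and less among cellular quenchers, giving a range of roughly 100 to 200 nm. A larval neuron's soma is around 5 µm across, so nearly all of what cytoplasmic dL5 generates is spent within that cell. Some made beside the membrane or in fine processes will reach adjacent membranes, but neighbours should receive only a small fraction of the target's dose. Killing enough of them to halve prepulse inhibition is unlikely.

I also considered whether MG-2I left in the tissue after the medium change could sensitize other cells. The free dye loses its excitation energy very quickly and becomes an efficient photosensitizer only when dL5 holds it rigid. Your dL5-negative siblings also carry that residual dye through the same illumination, so any background injury is already in your comparison.

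The light itself is substantial, at 660 J/cm², and could warm pigmented tissue or stress the retina. Water absorbs little at 656 nm, however, and the siblings receive the same exposure. With three days of recovery and normal escapes, general light injury is a poor explanation for a deficit confined to dL5 larvae. Keeping the bath near 28 °C during illumination is sufficient precaution.

I would read the result as good evidence that the labelled population is needed for normal prepulse inhibition, while the escape response itself can operate without it. Spread of singlet oxygen does not undermine that reading. The remaining inhibition could reflect parallel circuitry or compensation by 6 dpf. If you want to show specificity directly, count an intermingled population carrying a different label after ablation, which I would expect to remain intact.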